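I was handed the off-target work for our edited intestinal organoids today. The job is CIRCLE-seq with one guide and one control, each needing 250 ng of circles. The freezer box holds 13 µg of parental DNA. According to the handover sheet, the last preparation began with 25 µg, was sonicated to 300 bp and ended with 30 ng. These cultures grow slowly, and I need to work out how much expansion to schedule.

Straight scaling demands over 400 µg, but that assumes I keep sonicating. Enzymatic fragmentation can lift recovery to several percent, perhaps because the ends ligate better. The evidence is slim, so I will test it before growing anything.

I will put 4 µg into EDTA-free buffer, digest to 300 bp using a time chosen on spare DNA, and make circles as usual. Circle mass over input gives my recovery, and 500 ng over recovery gives my requirement. At 5%, that would be 10 µg. I will expand cultures only if my stock falls short.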